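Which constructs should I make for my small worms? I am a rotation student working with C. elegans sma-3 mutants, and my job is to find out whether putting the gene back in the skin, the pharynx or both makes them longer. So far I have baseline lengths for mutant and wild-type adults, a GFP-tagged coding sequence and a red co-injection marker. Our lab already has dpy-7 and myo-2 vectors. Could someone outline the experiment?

Get an elt-3 promoter for the skin, or hypodermis, before you start. Your dpy-7 vector is convenient, but it and rol-6 use cuticle collagen promoters. These can be good enough to rescue a collagen mutant and still do nothing measurable for a Smad mutant. Expression that rises and falls with molting is a possible reason, though an untested one.

Here is the order I would follow.

1. Work in a null if you can, because missense protein may interfere with the transgene.
2. Put your cassette behind the sma-3 promoter to check the GFP fusion and establish a benchmark. Small introns should stay, while large ones should go because they may contain enhancers.
3. Try each tissue driver separately. Expect elt-3 to recover only part of the missing length. Obtain marg-1 if possible, since myo-2 covers pharyngeal muscle but misses marginal cells.
4. Mix the plasmids, which takes no further cloning. The crucial comparison is the pharyngeal pair alone against that pair plus a hypodermal construct. Do this even if the hypodermal construct seemed useless, since it can still add a lot of length. Such an increase suggests that the skin contributes.
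5. Keep several independent lines, choosing red larvae. Choosing adults invites selection for size.
6. Synchronize at 20°C and measure 96 hours after the eggs were laid, then again around 120 hours when everyone is laying. Rescued worms mature earlier, which flatters the first reading.
7. Work out each line's percentage gain as 100 × (mean red length / mean non-red sibling length − 1), and compare it with your benchmark.
8. Check any rescuing pharyngeal promoter for leakage into the skin. Take long-exposure reporter images, and make sure it cannot rescue a dpy-7 mutant when driving dpy-7.

Successful rescue does not prove that a tissue is normally necessary. Also, labs disagree about these promoters, and dpy-7 sometimes succeeds. Since you own that vector, run it beside elt-3 and see.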